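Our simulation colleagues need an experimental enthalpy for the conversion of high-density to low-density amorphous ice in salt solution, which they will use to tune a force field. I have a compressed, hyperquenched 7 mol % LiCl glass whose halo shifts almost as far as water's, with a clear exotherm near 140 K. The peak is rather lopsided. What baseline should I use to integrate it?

That heat may come from relaxation, which mimics the conversion and would give them the wrong target. Before integrating, scan a pressure-annealed sample just past the exotherm, anneal at 128 K for 30 minutes, cool, and rescan. Two distinct glass transitions support conversion. One large, shared transition matching concentrated LiCl indicates relaxation. A large 140 K rescan step is insufficient evidence, so see whether the first scan has lost its transition near 120 K, and confirm with diffraction during warming. Findings vary between laboratories, so check dilute and concentrated controls before labeling the enthalpy.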